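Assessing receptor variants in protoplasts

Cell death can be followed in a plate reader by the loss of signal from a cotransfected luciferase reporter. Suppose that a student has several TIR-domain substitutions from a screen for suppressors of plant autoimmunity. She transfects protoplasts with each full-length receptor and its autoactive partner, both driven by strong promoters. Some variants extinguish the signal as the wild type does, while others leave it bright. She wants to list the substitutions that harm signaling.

An overexpressed receptor pair can kill cells even when its TIR domain is defective. The student should therefore find a wild-type TIR fragment that reliably kills her protoplasts, introduce each substitution, and express these fragments alone beside wild-type and GFP controls. Reproducibly reduced killing by either the fragment or the pair indicates impairment, provided immunoblots show normal accumulation. Only variants active in both remain candidate bystanders. This approach requires an autoactive fragment and rests on limited evidence, so disagreements between formats should be checked by crosses in the plant.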